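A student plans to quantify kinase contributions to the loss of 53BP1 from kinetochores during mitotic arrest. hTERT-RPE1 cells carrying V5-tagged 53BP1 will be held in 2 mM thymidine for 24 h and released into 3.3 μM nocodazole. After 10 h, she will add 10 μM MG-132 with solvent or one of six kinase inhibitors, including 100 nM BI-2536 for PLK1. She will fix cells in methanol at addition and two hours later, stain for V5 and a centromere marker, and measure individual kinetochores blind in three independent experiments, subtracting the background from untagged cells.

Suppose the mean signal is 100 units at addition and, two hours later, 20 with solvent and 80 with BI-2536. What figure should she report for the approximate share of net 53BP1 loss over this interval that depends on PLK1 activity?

The calculation rests on the loss from the shared starting value. With solvent, the signal falls by 100 − 20 = 80 units, and with BI-2536 it falls by 100 − 80 = 20 units. The inhibitor therefore prevents 60 of the 80 units normally lost. Background has already been subtracted, nocodazole keeps kinetochores unattached, and MG-132 prevents mitotic exit, so the two arms are compared in essentially the same state.

One concern is that BI-2536 might act through another protein. It also inhibits PLK2 and PLK3 and binds BRD4. To alter the attribution, however, these would have to account for a substantial part of the 60 units. A dose of 100 nM is appropriate for inhibiting PLK1 in cells, PLK1 is the dominant family member at mitotic kinetochores, and a transcriptional effect through BRD4 has little opportunity to act during two hours of mitosis, when transcription is largely silent. A large off-target contribution is therefore unlikely.

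A second concern is that cells may still be entering mitosis 10 to 12 hours after release. New arrivals would bring bright kinetochores, and PLK1 inhibition can delay their entry, making the populations slightly different. The low solvent mean limits this effect. Even if newcomers supplied all 20 remaining units in that arm and none entered with BI-2536, the estimate would move only from 75% to 80%. Delayed entry would also remove bright cells from the inhibitor arm, so it cannot explain the retention there.

She should report that approximately 75% of the net 53BP1 loss over these two hours depends on PLK1 activity, calculated as (80 − 20)/80. The remaining quarter persists under this treatment and could reflect either other release mechanisms or incomplete inhibition.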